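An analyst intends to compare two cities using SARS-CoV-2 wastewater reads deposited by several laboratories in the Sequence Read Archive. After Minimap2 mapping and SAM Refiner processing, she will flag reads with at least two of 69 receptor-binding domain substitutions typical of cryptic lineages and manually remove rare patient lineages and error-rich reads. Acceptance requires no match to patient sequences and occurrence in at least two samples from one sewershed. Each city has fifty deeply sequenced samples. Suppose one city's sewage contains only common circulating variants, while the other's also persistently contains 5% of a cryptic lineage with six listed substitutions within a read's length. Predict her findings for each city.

Detection depends first on how many reads span the informative part of the receptor-binding domain. At a rough local depth of 1,000–100,000 reads, a 5% lineage supplies 50–5,000 reads per sample. Its six substitutions fit within one read and only two are needed for flagging, so even partial overlaps can count. Primer mismatches or weak amplicons could reduce recovery, but a tenfold loss still leaves roughly 5–500 reads. Failure would require almost complete dropout in at least 49 of 50 samples. Six substitutions in a read of 150–300 bases should also ordinarily map with Minimap2.

The competing signal comes from errors. At a rough rate of one in 10,000 for each specific substitution, with 20–30 listed changes accessible in a read, independent errors would produce a qualifying pair in a few reads per million. Deep datasets may therefore contain some flagged reads, occasionally recurring, and there will be more if a circulating variant already carries a listed change. The two-sample rule alone would not exclude all of these. However, they would appear on review as sparse, marginal variants of common sequences, whereas the real lineage contributes about 50,000 reads per million with the same six linked changes. Chimeras cannot readily supply substitutions absent from their parent sequences.

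Contamination or processing artefacts in the depositing laboratories could also recur. To mimic this result, however, they would have to generate a coherent sequence unknown in patients repeatedly in one sewershed. Ordinary contamination with clinical material would fail the patient comparison, and nothing given suggests a source of cryptic template in the negative city's samples.

She should find no accepted cryptic lineage in the city with only common variants, although some reads may be flagged and discarded. In the other city, she should recover the six-substitution lineage in most or all adequately covered samples from the affected sewershed, at roughly 5% of spanning reads.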